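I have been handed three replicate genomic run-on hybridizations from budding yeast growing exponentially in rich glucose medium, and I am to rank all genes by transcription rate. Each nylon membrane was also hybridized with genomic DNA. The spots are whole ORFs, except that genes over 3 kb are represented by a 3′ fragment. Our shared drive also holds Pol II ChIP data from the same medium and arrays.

My first thought is to divide by genomic DNA and sort, but that would flatter short genes. Even after that division, run-on signal falls with ORF length more steeply than ChIP signal does. ChIP has no run-on labeling step, so I will treat the excess decline as an artifact. Merely closing the step at 3 kb would leave the slope on both sides.

I will normalize and average the run-on/DNA ratios, take log2 of both assays, and make z-scores over shared genes, saving the run-on log2 mean and SD. Then comes the part that matters most. Separately for whole-ORF and 3′ probes, I will fit each assay's z-scores against length by lowess, starting at a 20% span. The bias is the run-on curve minus the ChIP curve, and corrected log2 rate = (run-on z − bias) × SD + mean. If the curves already agree, I can skip this.

Before ranking, I will confirm that the trend now follows ChIP without an extra jump. This rests on one yeast platform and assumes ChIP's trend is real, so I will also compare Spearman correlations with H3K36me3 before and after.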